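How can blocking a protein's destruction leave you with less of it? Cell biologists use MG132 to shut down the proteasome, a cellular disposal unit, expecting an introduced protein to accumulate. But long, strong treatment can also deplete the messenger RNA needed to make that protein. The reason remains unknown.

Microbiologists face a related puzzle when they identify dead bacteria with a dye that crosses damaged membranes. Add a dye enhancer, and ampicillin-resistant cells can appear to have been killed by ampicillin, perhaps because survivable stress lets the dye in. Each drug changes something that the test silently assumes is constant.

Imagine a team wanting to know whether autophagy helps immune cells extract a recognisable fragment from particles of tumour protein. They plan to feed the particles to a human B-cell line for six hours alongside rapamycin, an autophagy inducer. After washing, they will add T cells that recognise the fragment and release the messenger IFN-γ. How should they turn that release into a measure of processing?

This test has a silent assumption too: that the steps leading from the event to its signal work equally well under treatment. Like RNA supply or dye entry, the exchange between B cell and T cell may change on its own. If it weakens, the team could decide that autophagy destroys their fragment.

The available evidence is slim, but it points to just such a weakening. Rapamycin can reduce IFN-γ despite washing, even when cells receive the ready-cut fragment. Survival, particle uptake and the MHC-I molecules that display fragments can all look normal. The B cells may become poorer stimulators, or carry drug over to the T cells.

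The team should therefore expect a net drop and build the ready-cut peptide into the experiment, at every drug dose and with solvent alone. Peptide and particles should give similar responses, well short of maximum, because surplus peptide can mask suppression. For each, they should divide the treated response by the solvent response, and then test whether the two ratios differ. Only such a difference, beyond any change in the uptake of labelled particles, should be put down to processing.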